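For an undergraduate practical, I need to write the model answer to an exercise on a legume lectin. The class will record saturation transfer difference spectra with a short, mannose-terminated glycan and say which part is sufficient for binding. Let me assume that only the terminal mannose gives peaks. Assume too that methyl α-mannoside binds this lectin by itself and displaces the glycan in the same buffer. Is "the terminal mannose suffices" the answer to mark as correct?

I hesitate whenever sufficiency is inferred from absent peaks, because of how New Jersey polyomavirus VP1 behaves. There, sialic acid is the only part of 3′-sialyllactose to register, but 2 mM of its methyl glycoside yields no evidence of binding, and the unregistered galactose occupies about a third of the binding interface. The remedy is to compare the parent with the end sugar's methyl glycoside and a differently linked isomer.

Is anything of that kind missing from my exercise? The mannoside binds with no second sugar attached, which is exactly what sufficient means. It also displaces the glycan, supporting a shared site. The conclusion therefore has direct evidence behind it, whatever the reason that the inner residues give no peaks. They might still alter the affinity, but the students aren't being asked to rank affinities, and a linkage isomer could not undo the mannoside result.

I'll leave the practical as it is and mark "the terminal mannose suffices" as correct, citing both the spectrum and the mannoside's binding in the model answer.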